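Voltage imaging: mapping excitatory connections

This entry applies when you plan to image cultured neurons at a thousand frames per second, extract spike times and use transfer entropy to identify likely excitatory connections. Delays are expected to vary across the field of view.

Check correlation signs before trusting the ranking. In simulated networks, anticorrelated, mostly unconnected pairs crowd the highest scores, and cultures may behave similarly.

1. Inspect 1 ms cross-correlograms and try each pair's peak lag, because wrong lags can make excitation look negative.
2. Count binary source and lagged target states, keeping pairs with n11·n00 > n10·n01, because transfer entropy ignores sign.
3. Minimize skewness with a power transform, then remove background by regressing out mean source output score times mean target input score, excluding that pair.
4. Validate on simulations resembling your movies before reporting candidates.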